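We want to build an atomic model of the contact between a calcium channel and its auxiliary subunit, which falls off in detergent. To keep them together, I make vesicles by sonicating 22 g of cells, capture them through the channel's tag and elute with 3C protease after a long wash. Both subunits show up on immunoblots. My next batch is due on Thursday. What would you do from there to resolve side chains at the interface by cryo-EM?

Most people would concentrate the eluate, freeze it and rely on focused refinement, but vesicles taken straight from resin can have signal-to-noise too poor for that refinement to work. The likely cause is a background of protease, stray proteins and small fragments, even if none is individually visible. Washing cannot remove protease added afterwards, and a concentrator keeps everything above its cutoff.

Add gel filtration on Thursday, keeping everything at 4 °C. Reduce the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter and spin for 2 minutes at 10,000g. Run it on Superose 6 Increase 10/300 in elution buffer and collect the void, usually at 8.5–9 ml. The vesicles need no fractionation, since the aim is to let smaller material trail behind them. Concentrate the pool to roughly 30 µl, keep it on ice and plunge grids immediately.

Contrast and distribution can improve greatly, though the evidence is narrow. Save some column input and compare its micrographs and 2D classes at equal vesicle concentration and similar ice thickness. Then collect your interface dataset from the better preparation.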